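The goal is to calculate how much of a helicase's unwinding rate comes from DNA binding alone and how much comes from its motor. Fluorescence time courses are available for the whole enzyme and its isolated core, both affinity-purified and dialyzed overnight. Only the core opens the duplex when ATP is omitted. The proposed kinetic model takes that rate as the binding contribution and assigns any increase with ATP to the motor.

Establish that the core is depleted of nucleotide before assigning any rate to binding. Total nucleotide equals what was pipetted plus n times the subunit concentration, where n is the number carried per subunit. Omitting ATP removes only the first term, and n may differ between identically prepared constructs.

Because absorbances add, a spectrum estimates n. Let ε be the tagged protein's molar extinction coefficient at 280 nm. Protein contributes about 0.6ε at 260 nm, while adenine nucleotide contributes 15,400 at 260 nm and 2,300 at 280 nm. Concentration and path length cancel in the ratio:

R = A260/A280 = (0.6ε + 15,400n)/(ε + 2,300n).

Rearranging gives n = ε(R − 0.6)/(15,400 − 2,300R).

Measure R for both constructs against their buffer, and continue dialysis until it flattens near 0.6. Rerun treated and untreated core at one concentration, both with ATP and without. If the treated core works only with ATP, the proposed binding term probably measured fueled unwinding, so build the model from the new rates. Consider melting or cleavage if activity remains.

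This rerun is essential because nucleic acid also raises R, and how widely cores retain nucleotide is unknown.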